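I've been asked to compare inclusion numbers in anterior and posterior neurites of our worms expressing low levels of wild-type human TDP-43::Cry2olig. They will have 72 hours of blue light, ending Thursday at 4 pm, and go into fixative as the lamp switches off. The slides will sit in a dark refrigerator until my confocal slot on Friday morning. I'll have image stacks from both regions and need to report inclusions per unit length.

Does the overnight gap matter? It would in living worms, where these inclusions appear immobile through six dark hours and still vanish by about twelve. For a live assay I would start at lights-off, finish within six hours, and count inclusions over time in our strain, since labs get different results.

But these animals are fixed as the light ends, so Friday's images will show Thursday's lights-off state. I need no dark time course. I'll keep the booking, image both regions with identical settings, and compare counts per length of intact neurite.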